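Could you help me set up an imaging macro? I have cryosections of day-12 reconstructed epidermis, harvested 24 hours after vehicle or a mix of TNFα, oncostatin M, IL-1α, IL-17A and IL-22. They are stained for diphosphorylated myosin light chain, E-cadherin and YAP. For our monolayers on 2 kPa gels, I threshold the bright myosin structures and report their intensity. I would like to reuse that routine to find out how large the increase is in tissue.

A quick run of that macro could hide a decrease, because thresholding discards the borders that have lost signal. A decrease is what you should expect here. Your cytokines raise myosin phosphorylation in monolayers even on very soft gels, yet can lower it in layered epidermis by 24 hours. One possible reason is that suprabasal staining depends on junctions, which inflammation weakens.

Draw the epidermal region without using the myosin channel. Measure its mean intensity, subtract background, average the fields within each culture, and calculate treated/vehicle. Repeat by layer. Vehicle sections should have continuous outlines in the spinous and granular layers, so also record how much of each border remains stained.

Keep E-cadherin continuity and the nuclear/cytoplasmic YAP ratio as separate outputs. Junctions break and YAP enters nuclei in either model, so neither is evidence of extra myosin phosphorylation.

If intensity falls, confirm CCL20 induction and the usual rise in parallel monolayers. Support for this reversal is still narrow, so let independent tissue batches establish its direction and size in your cells.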